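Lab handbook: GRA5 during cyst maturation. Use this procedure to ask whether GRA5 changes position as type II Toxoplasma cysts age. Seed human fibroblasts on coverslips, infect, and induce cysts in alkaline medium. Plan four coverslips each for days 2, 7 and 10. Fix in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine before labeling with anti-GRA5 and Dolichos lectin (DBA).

1. Give two coverslips per age 0.01% saponin for 10 minutes only. This preserves peripheral GRA5.
2. **Omit detergent from all their later buffers.** Continuous saponin erases the rim in over half of day 10 cysts, probably by extraction, and imitates relocalization.
3. Incubate the other two in 0.01% saponin with 3% fetal bovine serum for 30 minutes at room temperature, then stain in that solution. Brief treatment leaves day 2 walls DBA-negative and may miss matrix protein.
4. Compare rims across ages using only the briefly treated pairs.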